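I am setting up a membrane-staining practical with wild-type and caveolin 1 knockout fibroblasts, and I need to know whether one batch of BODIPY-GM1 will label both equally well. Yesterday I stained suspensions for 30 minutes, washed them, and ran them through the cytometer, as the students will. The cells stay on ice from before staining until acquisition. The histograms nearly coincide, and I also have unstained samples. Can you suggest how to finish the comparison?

You can use a standard staining comparison. Short labeling becomes a problem when someone uses it to conclude that intracellular sorting is normal without caveolae. That defect develops during prolonged lipid excess, and testing it takes 3 hours with 5 µM probe at 37 °C followed by an hour's chase. Your cells remain on ice, where endocytosis is essentially stopped, and you only need surface labeling. Warm loading would add internal fluorescence that confuses your answer.

Keep cell density, probe concentration, washes and detector settings identical for the two lines. Gate on live single cells, and subtract each line's unstained median from its stained median. Divide the corrected knockout value by the corrected wild-type value. Repeat on a few separate days, and look at cell size, since larger cells can bind more probe. If the ratio stays close enough to one for your class, use the same recipe for both.

Similar cold labeling is expected, although experience with caveolin knockouts is mixed between labs. Check it once more on the cultures the students will receive.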